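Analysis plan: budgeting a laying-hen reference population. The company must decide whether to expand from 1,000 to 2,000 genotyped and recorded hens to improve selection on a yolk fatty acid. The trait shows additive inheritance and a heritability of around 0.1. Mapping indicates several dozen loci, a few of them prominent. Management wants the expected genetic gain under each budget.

Gain depends on accuracy, so each budget will be evaluated with both GBLUP and a tuned random forest. Costing GBLUP alone could understate what is achievable. It barely benefits from sparse genetic control, while a forest can target the strongest regions and edge ahead at about 50 additive QTL, especially with references this small and heritability this low.

We will simulate nested sets of 1,000 and 2,000 hens under 50, 100 and 5,000 QTL. One replicate will serve for tuning only. Twenty others will supply each model's correlation, r, with true breeding values in a later generation, along with paired differences and standard errors.

QTL number will be our main sensitivity analysis, as more loci weaken the forest and leave GBLUP almost untouched. The variance captured by our leading mapped regions will determine which scenarios count. Existing thresholds reflect just one design, so we will reproduce our own marker density and linkage disequilibrium.

For each budget, we will report gain per generation as i × r × σₐ, using selection intensity i, genetic standard deviation σₐ and the better model's accuracy.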